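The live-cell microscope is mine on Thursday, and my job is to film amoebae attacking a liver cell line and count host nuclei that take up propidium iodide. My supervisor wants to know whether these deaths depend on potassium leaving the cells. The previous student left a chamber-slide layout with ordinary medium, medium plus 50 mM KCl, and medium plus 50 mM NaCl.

Both salt chambers could stay nearly dark, because that much NaCl can itself stop most amoebic killing. Imaging cannot separate two treatments that have both saturated.

I will switch to a multiwell plate with twofold dilutions, from 50 down to about 1.5 mM added cation, of KCl, potassium sulfate, NaCl and choline chloride. I will subtract salt-matched deaths without amoebae, normalize to ordinary medium and fit each curve's midpoint. Matching potassium midpoints, reliably below both controls, would support selectivity, though placing the effect in the host still needs channel knockdown or blocker pretreatment.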